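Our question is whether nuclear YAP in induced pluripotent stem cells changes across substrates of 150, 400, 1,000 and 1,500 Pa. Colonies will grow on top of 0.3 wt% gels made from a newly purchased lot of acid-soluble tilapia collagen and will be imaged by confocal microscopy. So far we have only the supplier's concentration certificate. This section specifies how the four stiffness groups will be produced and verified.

1. **Hold the reagent ratio constant.** Every gel will be crosslinked with EDC plus one tenth as much NHS, by moles. Our group assignments depend chiefly on this decision. Borrowing the usual ratio of 0.5 would give an uneven dose response, making intermediate targets hard to hit.

2. **Bracket the targets.** Pilot gels will have final EDC/NHS levels of 22/2.2, 50/5 and 100/10 mM. We exclude 10 mM EDC because it barely gels the collagen, and 150–200 mM because stiffness has flattened out by then.

3. **Mix without neutralizing.** Neutralizing buffer would favor turbid fibrils, so the collagen stays in pH 3 HCl. We will prepare EDC and NHS in aqueous NaCl, matching salt among groups. After cooling both liquids on ice, we will combine them with about 20 shakes, centrifuge at 1,000 rpm for one minute at 4 °C, and place the mixture back on ice.

4. **Set and rinse.** Each 35 mm dish will immediately receive 2 mL and stand overnight at 25 °C. Six PBS washes of 40 minutes will follow.

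5. **Verify the pilot.** At 24 hours, we will run parallel-plate frequency sweeps at 37 °C. Gels pass if they are clear, are near 1.5 mm thick, and keep G′ above G″ throughout. Thinned or inconsistent specimens will be flagged as possibly undercrosslinked.

6. **Choose working doses.** We will interpolate separately on either side of 50 mM, since each added millimolar contributes less in the upper segment. Provisional EDC doses are 22, 33, 66 and 100 mM. Support for these figures is limited to one laboratory's skin collagen, so our pilot takes precedence and will be repeated after any change in lot, salt or pH.

7. **Relate cells to mechanics.** Gels will be coated with vitronectin so that the stem cells attach. The nuclear-to-cytoplasmic YAP ratio will be modeled against the G′ of companion gels, with independent castings as replicates. We will draw no conclusions about encapsulated cells or preformed fibrillar matrices.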